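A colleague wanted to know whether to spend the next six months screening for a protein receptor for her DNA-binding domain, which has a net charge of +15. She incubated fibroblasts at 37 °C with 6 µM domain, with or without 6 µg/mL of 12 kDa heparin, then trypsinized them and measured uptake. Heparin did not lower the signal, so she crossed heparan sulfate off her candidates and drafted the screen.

The screen should wait, because this control cannot exclude heparan sulfate. Dividing 6 µg/mL by 12 kDa gives 0.5 µM chains, or twelve proteins per chain. Each chain holds only about four, judging from its charge of roughly 55 divided by 15. With protein in such excess, long chains can build aggregates that cells appear to endocytose readily, masking competition or even raising uptake severalfold. Low doses can also inhibit, and labs differ, so the ratio does not settle the direction.

She should first run a heparin series from about 1 to 200 µg/mL. The competition control begins near 60 µg/mL, where binding sites outnumber protein threefold. If any dose raises uptake, she should check the unfiltered mixture by dynamic light scattering, repeat it at 4 °C against cold protein alone, and try a fragment of 20 sugar residues. Particles, inhibition in the cold and no boost from the fragment would point to aggregate endocytosis. Heparinase treatment or deficient cells can then test heparan sulfate dependence before she commits six months.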